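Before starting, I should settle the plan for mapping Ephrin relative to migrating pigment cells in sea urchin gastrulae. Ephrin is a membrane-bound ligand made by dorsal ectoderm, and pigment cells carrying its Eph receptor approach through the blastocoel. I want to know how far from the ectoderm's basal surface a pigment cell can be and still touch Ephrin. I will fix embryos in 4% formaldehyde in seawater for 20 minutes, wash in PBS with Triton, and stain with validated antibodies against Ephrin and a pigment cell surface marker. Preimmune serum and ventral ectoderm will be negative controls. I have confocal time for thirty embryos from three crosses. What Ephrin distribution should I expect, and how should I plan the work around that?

The easy expectation is Ephrin outlining dorsal ectoderm cells, with none ventrally. Since it is membrane-bound, a pigment cell would have to reach the epithelium to touch it. But that assumes the membrane stops at the basal surface, and I know as background biology that sea urchin ectoderm and mesenchyme both extend thin filopodia into the blastocoel. If the ectodermal ones carry Ephrin, your distance is their reach plus that of the pigment cell's own processes.

So what differs between the living embryo and the one you will image? Shrinkage could change distances, but probably modestly, without changing who touches whom. Antibody background could put spots in the blastocoel, but validated antibodies, preimmune serum and the ventral side cover that reasonably well. Thirty embryos from three crosses should also be enough to see a consistent pattern.

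The difference I can't dismiss is the survival of those processes. Very thin membrane tubes often break during brief formaldehyde fixation, and Triton can strip what remains. You could get a crisp dorsal sheet, a few detached dots resembling debris, and perfectly clean controls. You would then conclude that contact requires close approach, with all thirty embryos agreeing because they suffered the same damage.

Could you just look harder at the fixed samples? That wouldn't distinguish absent processes from destroyed ones, so you need a living reference.

I would expect dorsal membrane staining plus Ephrin on fine basal projections, perhaps allowing contact a cell diameter or more away. I'm fairly confident the projections exist, though less sure that they carry Ephrin.

Before spending the thirty embryos, image a few live ones with a mosaic membrane label and measure projections from both cell types. Use siblings to find a fixation that retains those lengths and both antibody signals, starting with about 0.1% added glutaraldehyde, quenching and minimal detergent. Then collect fine stacks well into the blastocoel, measuring how far each pigment cell body lies from the basal surface when it touches Ephrin-positive membrane.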